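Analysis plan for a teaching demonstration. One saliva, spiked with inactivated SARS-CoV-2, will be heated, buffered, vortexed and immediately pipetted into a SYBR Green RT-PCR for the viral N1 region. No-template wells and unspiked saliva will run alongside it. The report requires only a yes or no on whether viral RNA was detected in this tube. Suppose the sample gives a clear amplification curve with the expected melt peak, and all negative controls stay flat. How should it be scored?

The sample will be scored as positive, with no repeat required.

Handling would matter under a different outcome. In this kind of extraction-free assay on spiked saliva, resuspending the sediment just before transfer raises threshold cycle (Ct) values and turns some positives negative. A blank result would therefore call for letting the tube settle for at least five minutes and retesting only the supernatant, which prevents some of those misses. Results differ between labs, so anyone intending to interpret negatives or Ct values should compare mixed and settled portions of the same spiked salivas on their own bench.

Here, however, the signal is present. The harm from mixing is a loss of signal, so it cannot account for a clear curve with the correct melt peak beside clean controls. The Ct may be later than a settled portion would give, but the report makes no use of its size.

We will record the curve, melt peak and control results in the usual way and enter "N1 RNA detected."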